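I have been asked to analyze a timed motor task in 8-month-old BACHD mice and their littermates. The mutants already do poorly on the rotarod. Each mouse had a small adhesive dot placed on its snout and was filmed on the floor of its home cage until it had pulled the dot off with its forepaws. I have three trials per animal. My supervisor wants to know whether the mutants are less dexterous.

These mice are standing on the cage floor, and the clock stops only when the dot is off. That matters because BACHD mice from 2 to 12 months, like young N171-82Q mice, can beat controls on elevated tasks such as the pole despite rotarod deficits. Sliding, weak braking or eagerness to get down might explain it, though those ideas are untested. With pole or beam data, I would predict by model and age and read every time against the errors.

Here there is no height to escape and nothing to slide down. Fumbling simply costs time, so I can read longer removal as worse performance.

I will average the three trials for each mouse and run a two-sided genotype comparison, reporting the difference with its confidence interval. As usual, I will separate time to first touch from time spent removing the dot, since noticing it also involves sensation. Timed results in this line differ between laboratories, so I will check a few videos against the scores and let our own data establish whether there is a deficit.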